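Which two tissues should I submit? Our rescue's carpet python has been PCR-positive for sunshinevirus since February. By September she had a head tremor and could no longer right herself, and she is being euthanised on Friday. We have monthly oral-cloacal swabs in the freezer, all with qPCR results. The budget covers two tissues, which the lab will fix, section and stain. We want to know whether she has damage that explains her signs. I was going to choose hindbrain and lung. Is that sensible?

Yes, send hindbrain and lung. Choosing the damaged organs causes trouble when you want to culture sunshinevirus months into an infection, because even a brain with clear lesions may yield nothing. For that job, you would use filtered fluid from the swab with the highest qPCR load, plus pooled liver and kidney. Your samples, however, are being fixed and stained, so nothing has to grow. The hindbrain is where lesions are most consistent, and lung often shows inclusions. Have your vet place both in 10% neutral buffered formalin promptly after death.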